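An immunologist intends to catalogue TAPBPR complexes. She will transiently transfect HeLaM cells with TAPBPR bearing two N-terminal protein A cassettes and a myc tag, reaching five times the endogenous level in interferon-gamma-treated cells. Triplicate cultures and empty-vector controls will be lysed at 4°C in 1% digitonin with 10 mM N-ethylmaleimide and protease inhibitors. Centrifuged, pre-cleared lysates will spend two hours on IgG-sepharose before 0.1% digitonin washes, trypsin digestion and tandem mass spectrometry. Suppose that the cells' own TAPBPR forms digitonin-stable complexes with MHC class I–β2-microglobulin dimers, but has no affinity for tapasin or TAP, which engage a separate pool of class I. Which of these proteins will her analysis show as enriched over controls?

The protein A cassettes bind IgG directly, so the beads will capture tagged TAPBPR and whatever remains associated in digitonin. The empty-vector samples lack this bait and define the background from resin and IgG. Cold lysis and mild washes should preserve the stated complexes with class I heavy chain and β2-microglobulin.

The main concern is that tagging or overexpression could create an apparent partner. A fivefold rise in concentration can increase occupancy of an existing weak interaction, but it is unlikely to produce wash-resistant binding to proteins for which TAPBPR has no affinity. Protein A has no expected affinity for tapasin or TAP either. Excess or incompletely folded bait may recruit some ER chaperones, so additional hits would need confirmation with endogenous TAPBPR, but that does not alter the prediction for the proteins named.

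Indirect capture also deserves consideration, because digitonin preserves the peptide-loading complex. A class I molecule bound to both TAPBPR and tapasin could bring TAP down with it. Here, however, they engage separate pools, and TAPBPR and tapasin use overlapping surfaces on class I, so that bridge is unavailable. Solubilization and centrifugation should remove most membrane fragments carrying both, while N-ethylmaleimide limits artificial disulfide formation after lysis.

Finally, the tag could obstruct class I binding. It would have to nearly abolish binding to erase enrichment, which is unlikely for an N-terminal addition that leaves the binding domains intact. HeLaM cells also express class I without interferon treatment, so a partner is available.

The analysis should show TAPBPR, MHC class I heavy chains and β2-microglobulin enriched over controls, with the small β2-microglobulin represented by relatively few peptides. Tapasin, TAP1 and TAP2 should be absent or at background levels.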